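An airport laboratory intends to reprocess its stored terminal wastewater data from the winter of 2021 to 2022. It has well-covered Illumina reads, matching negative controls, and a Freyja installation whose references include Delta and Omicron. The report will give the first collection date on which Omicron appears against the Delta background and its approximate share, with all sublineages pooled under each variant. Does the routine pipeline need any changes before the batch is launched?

Check first how closely related the reported groups are. Freyja fits one root barcode for each lineage, which misallocates abundance between neighboring SARS-CoV-2 lineages even in well-covered samples. It can list a child without its common parent, and it produces spurious minor lineages. When such distinctions matter, the remedy is WEPP, which selects, prunes and refits haplotypes from a complete, current mutation-annotated tree before they are summed by lineage.

This report separates only Delta from Omicron. They lie far apart on the tree, with many distinguishing mutations across the genome, and any abundance traded among one variant's sublineages stays inside its pooled total. The other way to miss a newcomer is to omit it from the references, which defeats both tools, but Omicron is already included. Expect barcodes and haplotypes to give the same date and much the same share.

The ordinary procedure is sufficient:

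1. Align the reads to the SARS-CoV-2 reference, and trim low-quality bases and any amplicon primers.
2. Run `freyja variants` on each sample to obtain allele frequencies and depths.
3. Run `freyja demix` with the same barcode file for every date, and record the file's version.
4. Add the sublineage estimates into one Delta total and one Omicron total per sample.
5. Order the samples by collection date and find the first whose Omicron total passes the laboratory's normal reporting threshold.
6. As with any first detection, confirm that several characteristic mutations support the call and that the matching negative control is clean.
7. Report that date and the rounded share.

Leave the pipeline as it is and launch the batch with Freyja.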